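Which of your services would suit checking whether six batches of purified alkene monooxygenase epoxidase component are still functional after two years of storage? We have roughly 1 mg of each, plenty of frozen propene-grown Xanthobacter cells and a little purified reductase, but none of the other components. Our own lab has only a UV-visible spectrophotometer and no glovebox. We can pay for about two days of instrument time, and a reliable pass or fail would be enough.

I'd choose GC measurement of propene conversion to epoxypropane, using your cells to supply the missing ferredoxin and coupling protein. This needs no glovebox, and tests function, which metal analysis or spectra cannot.

1. Fractionate clarified extract by anion exchange to remove native epoxidase. Pool partner fractions, keeping the epoxidase as a positive control.
2. Combine partners, your reductase, 2 mM NADH and 50 to 100 µg of each batch in 0.5 mL, sealed under 10% propene at 30 °C.
3. Measure duplicates at 10 and 30 minutes, alongside blanks lacking epoxidase.

Prepare fractions beforehand, then spend one instrument day on controls and one on batches. Product rising well above background is a pass, and failures count only if the positive control works at a similar dose. Before failing a batch, retest at a quarter of the dose, since excess epoxidase may lower the rate, probably by tying up scarce coupling protein. Alternatively, detect epoxide colorimetrically with 4-(4-nitrobenzyl)pyridine on your spectrophotometer.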